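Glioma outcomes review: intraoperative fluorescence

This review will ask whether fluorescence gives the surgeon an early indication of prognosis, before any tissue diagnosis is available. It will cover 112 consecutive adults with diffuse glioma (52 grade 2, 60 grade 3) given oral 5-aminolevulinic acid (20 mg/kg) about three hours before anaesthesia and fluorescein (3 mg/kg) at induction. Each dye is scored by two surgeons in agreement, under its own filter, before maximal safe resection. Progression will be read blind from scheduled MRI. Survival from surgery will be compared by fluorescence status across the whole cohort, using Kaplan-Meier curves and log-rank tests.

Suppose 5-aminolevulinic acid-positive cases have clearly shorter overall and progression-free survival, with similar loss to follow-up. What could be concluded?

The obvious reading is that 5-aminolevulinic acid fluorescence marks a worse prognosis: patients whose tumours fluoresce tend to progress and die sooner. Consecutive inclusion, scoring before resection, blinded reading of scheduled scans and similar loss to follow-up all support taking that association at face value.

What might undo it is the pooling of grades. Grade 3 tumours are more likely to accumulate visible protoporphyrin IX, and they generally carry a worse outlook. The positive group will probably contain more of them, and that imbalance could account for much, or even all, of the separation between the curves. This would matter if the claim were that fluorescence adds information once grade is known, or that the process behind it causes shorter survival.

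The review, however, asks what the surgeon can learn before any tissue diagnosis is available. At that moment the grade is unknown. If fluorescence predicts survival because it reveals higher-grade disease, it is still giving a real early indication of prognosis. Adjusting for grade would remove part of the very information the dye supplies and would answer a different question. Even if the curves overlapped completely within each grade, the pooled difference would remain informative in theatre. The whole-cohort comparison is therefore the appropriate one.

The obvious reading holds. Among adults with grade 2 or 3 diffuse glioma, visible 5-aminolevulinic acid fluorescence is an intraoperative indicator of shorter overall and progression-free survival. The report should give both sets of curves with numbers at risk, the log-rank results, and median or fixed-time survival with confidence intervals. Fluorescein will be judged on its own curves. For 5-aminolevulinic acid, the review can conclude that a positive tumour warns the surgeon of a poorer outlook before pathology is available.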